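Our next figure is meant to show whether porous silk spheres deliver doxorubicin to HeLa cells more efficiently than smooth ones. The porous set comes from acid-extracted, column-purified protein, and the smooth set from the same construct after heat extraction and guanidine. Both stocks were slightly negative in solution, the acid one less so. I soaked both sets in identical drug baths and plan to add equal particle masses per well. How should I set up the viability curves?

Only your smooth spheres come from guanidine-treated silk, so equal particle masses may contain unequal doses. Acid-derived spheres can turn out more negative, whatever the solution readings suggest, and hold upwards of 50% more doxorubicin. That could masquerade as better delivery.

This effect is not firmly established, so assay each bath's supernatant. Multiply the concentration lost by bath volume and divide by sphere mass. Dose each well with a particle mass equal to the intended drug amount divided by that loading. Include empty spheres, and measure sphere charge and release before crediting porosity.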